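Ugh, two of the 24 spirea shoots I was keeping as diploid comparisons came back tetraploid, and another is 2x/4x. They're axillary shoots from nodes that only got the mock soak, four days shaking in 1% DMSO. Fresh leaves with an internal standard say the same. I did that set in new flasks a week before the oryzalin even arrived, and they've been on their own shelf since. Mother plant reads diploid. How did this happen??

Most likely they doubled during the mock soak. Shaking in liquid with solvent can give tetraploids and mixoploids without any antimitotic, even in axillary shoots from diploid stock. Stress may be the trigger, though that's unproven. Your timing rules out oryzalin, and the retest makes a misreading unlikely. Doubled cells can also already be present in the stem, and shoots that look axillary sometimes come from a little callus at the node, especially on high cytokinin.

Check whether the three trace to one stock shoot, which could mean a single event. Test unsoaked stock and several branches of the mother plant, since one leaf can miss a chimeric sector.

If the stock is mixed, restart from verified diploid shoots. If you see callus, lower the cytokinin and avoid those nodes. Keep the other 21 as comparisons, retesting before use, and report this background rate alongside your oryzalin results. Credit the oryzalin only if its tetraploid rate clearly exceeds your two in 24, using Fisher's exact test.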